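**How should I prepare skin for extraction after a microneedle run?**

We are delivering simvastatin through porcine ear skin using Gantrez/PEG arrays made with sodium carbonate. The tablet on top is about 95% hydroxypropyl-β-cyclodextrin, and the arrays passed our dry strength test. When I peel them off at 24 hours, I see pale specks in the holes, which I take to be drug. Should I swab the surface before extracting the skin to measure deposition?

Hold off on swabbing, because those specks may be needle tips. Under a tablet rich in this cyclodextrin, your hydrogel can break and stay in the skin. A dry strength test misses this because the needles never meet the dissolved tablet. Here is how to find out.

1. Photograph the untouched skin and its array under magnification. A speck opposite a truncated needle is probably a tip, so do not record it as deposited drug.
2. Make an alternative array. Use an aqueous mix of 15% w/w PVA (85–124 kDa), 10% w/w PVP (58 kDa) and 1.5% w/w citric acid. After casting and drying, crosslink for three hours at 130 °C. This is the better starting material for your tablet.
3. Press control tablets, swapping the cyclodextrin for glucose. Glucose resembles its building blocks but forms no inclusion complexes, which helps distinguish an excipient effect from ordinary swelling or peeling damage.
4. Run both materials with both tablets in replicate skin samples for all 24 hours, and inspect them as in step 1.
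5. Score every replicate as tip loss (%) = 100 × needles missing tips / needles originally present.
6. Read the pattern. If only cyclodextrin tablets produce losses, replace the hydrogel. If glucose does too, look into your cure, swelling and removal technique.
7. Compare simvastatin delivery among the combinations that come out complete.

Don't adopt glucose as the fix, since a poorly soluble drug may barely permeate without its solubiliser. If you are tied to Gantrez, plan for lost tips.

Bear in mind that the evidence is narrow and qualitative. How many tips break, when they break and why are all unsettled. A shorter application or a smaller cyclodextrin load would therefore need its own run before you relied on it.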